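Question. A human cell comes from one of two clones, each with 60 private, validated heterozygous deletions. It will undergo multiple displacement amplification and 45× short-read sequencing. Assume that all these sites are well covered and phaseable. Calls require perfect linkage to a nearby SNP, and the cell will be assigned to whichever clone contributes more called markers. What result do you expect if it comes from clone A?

Model answer. The calling rule accepts no contrary evidence, and rules of that sort reject true cases whenever measurement is imperfect. Here, mismapping and mis-clipping make occasional deletion reads appear to be reference, so about 30% of real deletions will fail. We should expect roughly 40 of clone A's markers to be called.

That shortfall would matter if we were estimating deletion burden or declaring a particular marker absent. The assignment, however, depends only on which clone scores higher. Rejecting A's deletions cannot create B's, which the cell does not carry. The comparison will be about 40 against none or almost none, and rescuing the missing calls would only widen the margin. The usual strict filter will correctly assign the cell to clone A and can be used unchanged.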